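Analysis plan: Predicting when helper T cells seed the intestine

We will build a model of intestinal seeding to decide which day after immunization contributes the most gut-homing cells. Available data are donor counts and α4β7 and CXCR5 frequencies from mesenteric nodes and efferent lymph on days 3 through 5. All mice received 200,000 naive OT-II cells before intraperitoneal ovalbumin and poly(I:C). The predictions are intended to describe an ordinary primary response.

The early inputs will be calibrated before fitting. Abundant precursors increase the day 3 α4β7+ proportion in mesenteric nodes, opposite to the prediction from competition for dendritic cells. Because this increase is gone by day 5, unadjusted data could place seeding too early.

Identically immunized cohorts will receive 5,000, 50,000 or 200,000 cells, with nodes analyzed on both days. We will estimate bias(day) = percentage positive at high dose − percentage positive at 5,000, with confidence intervals across mice. The fall in lymph α4β7 over time cannot substitute, since it also reflects the response's own progression.

The primary model will use low-dose node fractions, and a sensitivity analysis will use high-dose fractions. Early lymph values will be flagged as dose-dependent. If the predicted peak day changes, we will report that dependence.

We anticipate no detectable dose effect on CXCR5+ frequency or relative egress. We will check the latter per subset as donor cells per gram of blood divided by nodal donor cells, recognizing that survival and tissue entry also influence it. Conclusions will be restricted to this receptor and regimen.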